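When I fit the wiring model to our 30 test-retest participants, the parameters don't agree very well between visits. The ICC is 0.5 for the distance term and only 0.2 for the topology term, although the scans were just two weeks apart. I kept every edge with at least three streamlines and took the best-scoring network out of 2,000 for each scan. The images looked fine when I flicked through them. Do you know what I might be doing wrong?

My best bet is that taking the single best network is adding noise. The model is stochastic and many parameter pairs score almost equally well, so the winner out of 2,000 is partly a lucky draw. To check, fit the same scans twice with different random seeds. If that ICC is also poor, fix the fitting first. If it is above about 0.9, look to the connectomes or the sample.

1. Stabilise the fit. Averaging the parameters of the best 1 to 2% of your existing runs is a free first step. Then try a grid of about 30 by 30 over the promising region, with 20 to 50 networks per point, and choose the lowest mean energy. Widen the range if estimates sit at its boundary.

2. Match the density. A three-streamline cutoff admits unreliable edges and lets edge count vary between visits, which shifts the parameters. Keep the same number of strongest edges in every scan, starting at 10% density and checking 5% and 15%. If your current parameter differences track density differences, this is contributing.

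3. Check the connectomes themselves, since clean-looking images can still give unstable tractography. Edge overlap should be clearly higher between a person's visits than between people. If it isn't, inspect motion estimates and parcellation alignment, and use around 5 to 10 million streamlines with identical settings.

4. Consider how much your participants really differ. Healthy adults can have such similar parameters that even small errors produce a low ICC. Plot visit one against visit two, and compare the spread with the effect you hope to detect.

Report confidence intervals too, because with 30 people an ICC of 0.2 is compatible with anything from zero to about 0.5. If the topology term stays unreliable, your data may simply not determine it for individuals. In that case, fix it at the group value and fit only the distance term per person, or keep to group comparisons.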